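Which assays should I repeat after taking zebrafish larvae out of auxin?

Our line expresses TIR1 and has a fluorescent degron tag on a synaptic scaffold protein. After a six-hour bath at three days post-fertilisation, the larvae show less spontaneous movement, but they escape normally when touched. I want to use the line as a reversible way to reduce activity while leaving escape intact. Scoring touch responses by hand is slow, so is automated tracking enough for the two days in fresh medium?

Start by leaving some larvae in auxin and timing when each behaviour declines, especially escape. Sample across at least the first day, with staggered starts so that you compare fish of identical age. Larvae develop quickly, and delays measured at one stage may not hold at another.

If escape begins failing later than six hours, your normal result only means that you looked early. Fresh medium may not save it, since the scaffold has to be made again and can remain scarce long after the rinse. Escape could be disappearing just as your tracker shows activity coming back.

To judge that risk, image the tag and add the hours of depletion after rinsing to those in the bath. A sum greater than the escape delay warns of a late defect. Use the shortest bath that reduces activity, and score both behaviours against untreated siblings at the rinse and after 24 and 48 hours. Call escape intact only if it holds throughout.

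I am extrapolating from limited nematode evidence. If your imaging shows that the scaffold returns quickly, a late decline is less likely.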